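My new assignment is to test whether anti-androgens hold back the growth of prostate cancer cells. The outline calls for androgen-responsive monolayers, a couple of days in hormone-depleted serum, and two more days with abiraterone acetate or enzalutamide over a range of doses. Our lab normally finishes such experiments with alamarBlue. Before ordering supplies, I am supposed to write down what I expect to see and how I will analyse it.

My first instinct is to predict dimmer wells, since these are inhibitors. But the dye reports total reducing activity, and both drugs seem to increase the amount contributed by each cell. I should actually predict fluorescence above vehicle, rising with dose, alongside DNA and ATP that barely move or edge downward. Taken at face value, that would make an inhibitor look like a stimulant.

So a DNA assay goes at the top of my order, and it will decide whether cell number changed. I need parallel wells for DNA, ATP and alamarBlue at all doses, plus a look at morphology. I will include drug and dye without cells, although that control is blind to anything requiring a living cell.

Once I have checked linearity and removed background, I will scale everything to vehicle in the same depleted serum. Scaled fluorescence divided by scaled DNA gives R, and 100 × (R − 1) is the percentage overstatement. If independent runs keep giving R above one, I will report more reducing activity per unit DNA. Few lines have been examined, so my pilot must supply the size.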